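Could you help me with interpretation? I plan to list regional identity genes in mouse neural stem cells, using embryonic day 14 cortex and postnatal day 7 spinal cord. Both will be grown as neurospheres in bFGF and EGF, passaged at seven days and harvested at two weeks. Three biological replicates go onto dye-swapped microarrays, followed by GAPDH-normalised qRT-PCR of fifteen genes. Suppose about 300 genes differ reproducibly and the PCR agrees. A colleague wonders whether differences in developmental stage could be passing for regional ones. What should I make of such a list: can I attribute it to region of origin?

The thing to look at is what separates your two sets of cultures. Every cortical sample is embryonic day 14 and every cord sample is postnatal day 7, about twelve days older. Region and age therefore change together, and either would give reproducible differences. Dye swaps and qRT-PCR confirm that the RNA differs, but cannot say why.

Is the age gap large enough to matter? Very probably. At E14, cortical progenitors are mainly making neurons, whereas sphere-forming cells from P7 cord come from a tissue long past neurogenesis, with glial progenitors and ependymal cells among the likely founders. That shift affects growth factor responsiveness, glial genes, cell cycle genes and temporal regulators such as Hmga2. It could easily account for a substantial share of 300 genes. Regions also mature on different schedules, with cord ahead of cortex, so even same-day samples would retain some stage difference. Your design adds a much larger gap in the same direction.

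You might hope that two weeks in identical medium would erase this. Culture does bring some convergence, but progenitors retain part of their developmental timing, and different founder cells can yield spheres of different composition. You cannot assume that the medium removes age while preserving region.

Your colleague is right, so I would describe the list as differences between E14 cortical and P7 spinal cord neurospheres. Some entries, such as Hox genes in cord and Foxg1 in cortex, will be credibly regional on prior knowledge, but you cannot attribute the list as a whole, or its novel genes, to region. At a minimum, compare both tissues at E14. Better still, culture both regions at both ages and keep the genes that differ by region in the same direction at each. If more arrays are too costly, run your best candidates by qRT-PCR across those four groups.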